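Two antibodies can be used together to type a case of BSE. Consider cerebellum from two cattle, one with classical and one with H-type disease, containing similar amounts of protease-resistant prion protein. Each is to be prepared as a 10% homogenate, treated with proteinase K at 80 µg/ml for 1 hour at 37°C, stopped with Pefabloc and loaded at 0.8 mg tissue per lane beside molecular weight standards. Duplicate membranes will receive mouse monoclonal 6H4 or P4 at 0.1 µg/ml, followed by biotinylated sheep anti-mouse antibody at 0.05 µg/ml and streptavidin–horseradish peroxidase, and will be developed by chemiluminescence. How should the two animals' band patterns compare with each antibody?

Proteinase K destroys normal prion protein and trims the N-terminus of the disease-associated form. The surviving core runs as three bands, carrying two, one or no sugar chains, between roughly 17 and 30 kDa. Where the enzyme cuts depends on how the protein is folded, and this differs between the two types of BSE.

Antibody 6H4 recognises a central epitope retained in both cores, so it shows their relative amounts and sizes. P4 recognises an epitope near the N-terminal cleavage region. Digestion removes this epitope from nearly all classical BSE molecules, whereas much of the H-type protein is cut further towards the N-terminus and keeps it. The H-type core is consequently both slightly larger and reactive with P4.

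Streptavidin can also detect the brain's own biotinylated carboxylases, which raises the possibility of misleading bands. However, these proteins run at roughly 70 kDa and above, well clear of the prion bands, and should be largely destroyed by this digestion. Any surviving background, including direct binding by the dilute secondary antibody, would appear on both membranes and most likely in both animals. It could not produce a size-shifted triplet with selective P4 reactivity, so it does not affect the typing.

With 6H4, both animals should therefore show a clear three-band pattern of broadly similar intensity, with the diglycosylated band strongest, particularly in the classical case. The H-type bands should run roughly 1–2 kDa higher, which is easiest to see in the unglycosylated band. Fainter, smaller fragments may also appear in the H-type lane. With P4, the H-type sample should remain clearly positive, while the classical sample should give little or no signal. Higher bands with 6H4 together with retained P4 binding identify the H-type animal.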